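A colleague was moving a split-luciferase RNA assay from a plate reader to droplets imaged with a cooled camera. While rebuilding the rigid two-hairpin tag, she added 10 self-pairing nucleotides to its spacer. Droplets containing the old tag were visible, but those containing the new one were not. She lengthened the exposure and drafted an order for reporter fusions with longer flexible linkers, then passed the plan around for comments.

I would change the spacer before ordering proteins. Ten self-pairing nucleotides make about five base pairs, and at 33 degrees per pair they turn the hairpins roughly halfway around. Flexible linkers are unlikely to overcome that. Adding about 20 nucleotides to the original should nearly complete the turn and restore some light, although the greater distance will cost brightness. This explanation comes from one scaffold family, so check the fold and image additions from 0 to 22 nucleotides at equal RNA concentrations, looking for a dip and a rebound.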